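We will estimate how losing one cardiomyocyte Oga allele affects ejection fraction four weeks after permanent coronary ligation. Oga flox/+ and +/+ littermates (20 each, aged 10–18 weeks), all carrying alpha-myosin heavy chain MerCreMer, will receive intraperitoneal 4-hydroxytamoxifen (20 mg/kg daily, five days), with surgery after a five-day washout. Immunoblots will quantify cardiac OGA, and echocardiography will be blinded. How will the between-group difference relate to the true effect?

Activating MerCreMer can transiently depress cardiac function, and five days of washout may leave some residual stress at surgery. Both groups, however, carry the driver and receive the same modest dose, so that burden is shared. To distort the comparison, it would have to interact with Oga dosage strongly enough to alter ejection fraction a month later. Beside the injury from permanent ligation, such an interaction is probably small.

OGA expression is also under feedback from O-GlcNAc levels, so the remaining allele may partly compensate. That compensation belongs to the true effect of losing one allele. Incomplete recombination would dilute the effect, but this regimen should recombine most cardiomyocytes, making substantial dilution unlikely. The immunoblots will show the reduction achieved, although compensation and non-myocyte protein mean that a fall of less than half in whole heart would not indicate failed deletion.

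Deaths after ligation could bias the estimate if one genotype preferentially lost its worst hearts. This would take an appreciable imbalance in mortality, which nothing given predicts and which would be evident from the deaths in each group.

The between-group difference should therefore be an approximately unbiased estimate of the effect of losing one cardiomyocyte Oga allele on four-week ejection fraction in surviving mice. Its main departure from the truth will be sampling error, largely from variable infarct size. Assuming roughly 15 survivors per group and a standard deviation of 8–10 percentage points, the standard error would be about 3–4 points, with error in either direction similarly likely.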